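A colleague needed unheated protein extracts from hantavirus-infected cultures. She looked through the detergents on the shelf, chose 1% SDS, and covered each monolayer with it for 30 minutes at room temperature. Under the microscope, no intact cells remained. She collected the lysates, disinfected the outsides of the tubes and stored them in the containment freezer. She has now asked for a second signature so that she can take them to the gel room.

Most people would reach for the strongest denaturant too, but these tubes must stay inside. Hantavirus-infected cells can remain infectious after half an hour in unheated 1% SDS. Neither visible lysis nor the activity of SDS against free virus shows otherwise.

She should try 0.5% NP-40 for 30 minutes, which can leave no detectable virus despite being gentler. Triton X-100 is not an equivalent. This advice rests on limited evidence from one cell line, so she needs to confirm it herself.

She should apply her complete buffer to replicate infected monolayers, using the most cells and least liquid she will ever use. Two rounds of dilution and 100-kDa ultrafiltration then remove the reagent. A saline-treated infected sample goes through the same handling to show that virus is recovered. Since micelles may stay behind, she should also check that a little virus added to processed uninfected lysate can grow.

The retained material goes onto fresh cells for at least 7–9 days, preferably with further passages, followed by an immunostained plaque assay of the supernatant. I would sign only with working controls, no positive treated replicate and biosafety approval.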